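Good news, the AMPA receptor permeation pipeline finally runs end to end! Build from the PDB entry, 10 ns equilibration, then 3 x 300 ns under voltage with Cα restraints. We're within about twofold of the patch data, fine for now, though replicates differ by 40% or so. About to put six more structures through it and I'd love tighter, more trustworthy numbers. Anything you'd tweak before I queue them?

I'd lengthen the equilibration and test the restraints before queuing all six. Ten nanoseconds is short for lipids and pore hydration, so give each replicate its own 50 to 100 ns, and discard the first 20 ns or so under voltage.

If every Cα is pinned, you also preserve each structure's quirks, including the width of the filter and the side entrances above the gate. On your current structure, compare against restraining only the transmembrane helices at about 0.5 to 1 kcal/mol/Å². Adopt that if the gate stays open and the filter intact.

Your 40% scatter may simply be counting noise, which is about what six crossings per run would give. Relative error goes as one over the square root of the count, so aim for about 100 crossings per structure for 10%. Five runs of 500 ns are a reasonable start. If you already have dozens per run, look for differences in filter shape or hydration, and favor more replicates. Higher salt or voltage buys events, but weakens the comparison with patch data.

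Keep conditions identical across structures, and check Q/R editing, auxiliary subunits and leftover blockers in each. Run 50 ns of each first to catch closed or dry pores, and report confidence intervals across replicates.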